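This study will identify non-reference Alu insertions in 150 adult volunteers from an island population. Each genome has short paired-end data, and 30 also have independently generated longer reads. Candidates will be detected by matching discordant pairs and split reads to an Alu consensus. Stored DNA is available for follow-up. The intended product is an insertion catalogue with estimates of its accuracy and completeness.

**Filtering.** All candidates within 200 bp of a 7SLRNA annotation will be rejected. These relatives of Alu match the consensus, but their srpRNA classification leaves them outside an Alu-only mask.

Calls based solely on pairs must have two supporting fragments per side and lie more than one fragment length from any reference Alu, initially the library's 99th percentile. A smaller pad would admit ordinary pairs of extreme length that reach existing copies. Calls with long, uniquely anchored split reads will bypass this Alu mask because their placement is independent of fragment size. Unrelated repeats will remain searchable.

**Calibration.** Since neither width is established as best, we will examine candidate density versus distance from each annotation for each evidence type, adjust padding to remove the excess, and record losses of known insertions.

**Validation.** PCR of randomly drawn calls will give each method's false discovery rate. Gene-interrupting calls will be assayed separately to expose rare artifacts. In genomes with both datasets, each method's sensitivity will be its recovery of the other's validated calls, combined as 1 − (1 − s1)(1 − s2).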